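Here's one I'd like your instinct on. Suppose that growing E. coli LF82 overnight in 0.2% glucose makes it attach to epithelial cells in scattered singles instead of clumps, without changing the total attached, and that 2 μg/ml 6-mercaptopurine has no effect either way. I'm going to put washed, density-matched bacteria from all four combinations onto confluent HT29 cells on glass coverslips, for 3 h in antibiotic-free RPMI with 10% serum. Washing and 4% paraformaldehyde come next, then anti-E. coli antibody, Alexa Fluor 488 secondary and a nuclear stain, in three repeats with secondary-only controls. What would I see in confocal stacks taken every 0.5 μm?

Starting from the overnight cultures, washing removes the free glucose and drug but leaves the bacteria with most of the surface structures they have already made. They then enter RPMI, which ordinarily contains 0.2% glucose itself, so all four groups see glucose during attachment. Could that erase the difference? It would have to undo the clumping before the bacteria settled and stuck, whereas existing adhesins and aggregates persist and are diluted only gradually by growth. A few divisions over three hours could turn some singles into pairs or small groups, softening the contrast, but the effect you are supposing is one of overnight history on attachment, and I would expect it to remain visible.

Next, some attached LF82 will enter the cells. Without permeabilization, your antibody will mostly miss these. Internalized bacteria are usually a small fraction of those associated with the monolayer, though, so this is unlikely to change the pattern or the comparison of totals. Washing removes loose bacteria, and fixation holds the rest in place.

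At imaging, rods roughly 1 by 2 μm are adequately sampled by 0.5 μm steps for telling singles from clumps. Each will appear in several slices, and touching rods may merge, so counting green objects would underestimate the clumped groups. Estimating bacterial numbers from stained volume is a fairer comparison.

You should see green rods, often outlined by surface staining, mainly on the apical side of the monolayer above the HT29 nuclei. Both groups grown without glucose should show patchy clumps extending through more slices, with relatively bare areas between them. Both glucose-grown groups should show more evenly scattered singles, with some pairs and small groups. Total attached bacteria should be similar in all four, the mercaptopurine samples should resemble their untreated partners, and secondary-only controls should show nuclei without green rods.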